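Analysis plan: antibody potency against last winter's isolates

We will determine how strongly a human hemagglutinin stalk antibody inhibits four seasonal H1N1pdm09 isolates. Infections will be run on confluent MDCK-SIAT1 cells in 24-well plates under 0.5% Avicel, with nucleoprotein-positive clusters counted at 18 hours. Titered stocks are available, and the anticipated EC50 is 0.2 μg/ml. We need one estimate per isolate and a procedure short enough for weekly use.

A cluster becomes countable only if virus both enters and spreads, so a stalk antibody can suppress foci after entry. Supplying it only with the inoculum could therefore inflate the EC50 roughly tenfold.

Our primary measurement will keep antibody at full concentration through preincubation, the one-hour adsorption and, most importantly, the overlay. We will use eight threefold dilutions starting at 10 μg/ml and target 30 to 60 foci per untreated well. A focus is defined in advance as five or more infected cells. EC50s will come from fitting 100 × (1 − treated foci / untreated foci) against log concentration.

Support for omitting preincubation is limited, so overlay-only and washout arms will run alongside the primary arm, all in triplicate. Washout wells will have antibody removed after adsorption, and their series will extend to 20 μg/ml. Each EC50 will be divided by the continuous-exposure value. Weekly testing will use overlay-only dosing if its ratio is within replicate variation of one. Reports will state antibody timing and the focus definition.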